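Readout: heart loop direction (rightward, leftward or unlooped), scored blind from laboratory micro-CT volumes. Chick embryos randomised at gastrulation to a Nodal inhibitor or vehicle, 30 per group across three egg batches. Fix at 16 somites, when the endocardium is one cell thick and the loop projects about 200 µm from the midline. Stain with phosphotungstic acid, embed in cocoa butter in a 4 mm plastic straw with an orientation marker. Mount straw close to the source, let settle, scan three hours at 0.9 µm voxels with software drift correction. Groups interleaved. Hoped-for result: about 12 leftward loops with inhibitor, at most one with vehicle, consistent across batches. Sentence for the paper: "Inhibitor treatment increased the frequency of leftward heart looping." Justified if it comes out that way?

The main physical risk is movement during a three-hour scan. Cocoa butter softens at modest temperatures, and a straw close to the source may warm enough to creep. Settling and drift correction should reduce this, although residual motion could still blur a one-cell endocardium. The readout, however, is the direction of a loop projecting about 200 µm, or more than 200 voxels. Even 20 µm of blur would leave that clear in stained tissue. Movement large enough to obscure it would produce a visibly failed scan, and would not create a convincing loop of opposite handedness.

A mirrored reconstruction or misread orientation could reverse the score, but the marker provides a reference, and a global reflection would also make the vehicle hearts appear leftward. Interleaving and blind scoring guard against scanner changes or judgement favouring one group. Shrinkage from staining and embedding is shared by both groups and is not a credible way to reverse a loop.

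Developmental delay also deserves consideration. Embryos are fixed at the same somite count, at a stage when direction is normally evident, and unlooped hearts have their own category. A heart that was merely delayed would therefore not count as leftward.

Twelve of 30 against one of 30 gives a two-sided Fisher exact probability of about 0.001. Randomisation supports attributing that difference to treatment, and consistency across three batches argues against an unusual batch of eggs. Off-target drug activity would matter for a claim that Nodal specifically was responsible, but the proposed sentence claims only an effect of inhibitor treatment.

If the results come out as hoped, the sentence is justified as written, and the experiment should proceed as planned.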